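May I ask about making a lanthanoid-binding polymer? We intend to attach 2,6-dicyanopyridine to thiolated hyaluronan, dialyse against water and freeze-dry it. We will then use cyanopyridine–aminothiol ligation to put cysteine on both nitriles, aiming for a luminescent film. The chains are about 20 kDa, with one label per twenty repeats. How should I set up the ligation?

You are moving a known coupling onto a densely charged support. Such surroundings can exclude like-charged reagents, particularly at low ionic strength, so rates from simpler molecules may be much too hopeful.

Hyaluronan and cysteine both carry carboxylates, and dialysis will strip out your salt. I suspect that dilute cysteine would leave most sites incomplete, making the polymer seem a poor metal binder.

My grounds come from protein-bound dicyanopyridine, where 10 mM cysteine converts at most one nitrile overnight, and none without salt. Rapid conversion of both needs salt plus concentrated cysteine, though repulsion is only a proposed reason.

Begin with 0.5 M cysteine, 300 mM NaCl, 10 mM TCEP and 50 mM Tris-HCl, adjusted to pH 7.5, at 25 °C. Thirty minutes suffices for proteins. For your polymer, follow the pyridine proton signals in purified aliquots by NMR, varying salt and cysteine if unreacted or singly reacted sites persist.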